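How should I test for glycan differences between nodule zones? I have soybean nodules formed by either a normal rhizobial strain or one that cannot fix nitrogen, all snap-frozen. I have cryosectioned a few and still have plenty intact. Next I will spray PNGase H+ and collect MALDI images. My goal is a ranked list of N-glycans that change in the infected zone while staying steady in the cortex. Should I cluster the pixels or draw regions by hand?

**Best answer:** Fix your intact nodules in formalin and embed them in paraffin first. Frozen nodule sections may give few or no N-glycans, leaving nothing to rank, whereas fixed ones can give a couple of dozen. Unfixed glycoproteins probably wash away, or their glycans stay inaccessible. Having frozen the nodules at harvest is fine.

1. Fix for 24 hours in 10% formalin and rinse for 30 minutes in cold running water.
2. Give them an hour each in 70% and 80% ethanol. Follow with two baths each (60, then 90 minutes) of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, and embed.
3. Mount 7 µm sections from both groups on one indium tin oxide slide.
4. Bake for an hour at 60°C, dewax in two three-minute xylene baths, and rehydrate through graded ethanol to water.
5. Steam for 30 minutes in citraconic buffer near pH 3, then dry directly in a desiccator. Skip the customary water exchange, because PNGase H+ works best near pH 2.6.
6. Spray the enzyme at about 100 U/mL (25 µL/min, 15 passes) and incubate in a humid chamber for two hours at 37°C.
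7. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Acquire high-resolution, positive-mode spectra with 50 µm pixels.
8. Match sodium adducts within 3 ppm, discarding sialylated hits, plain hexose oligomers and off-tissue signals.

The evidence is thin and other labs' results are mixed, so pilot one section. You want xylosylated and core-fucosylated glycans, with no signal in cracks. If almost nothing appears, check fixation, retrieval and acidity.

Then draw the zones from optical images, average each glycan by zone and plant, and rank by the strain-by-zone interaction, checking that the cortex stays steady. Treat plants as your replicates.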